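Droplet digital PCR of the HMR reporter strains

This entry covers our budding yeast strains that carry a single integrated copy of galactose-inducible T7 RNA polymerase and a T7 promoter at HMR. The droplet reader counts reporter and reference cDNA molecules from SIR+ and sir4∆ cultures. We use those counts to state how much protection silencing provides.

Silenced chromatin leaks under prolonged T7 polymerase exposure, so galactose-grown cultures can greatly understate protection, however precise the counts.

1. Pre-grow in 2% raffinose, which leaves the polymerase uninduced without delaying induction.
2. Take a baseline, add galactose to 2%, and harvest at 0.5, 1, 2, 4 and 8 hours to catch the period before escape.
3. Pick an early time with strong sir4∆ signal and near-baseline SIR+ signal. Try two hours, though single-copy expression may shift this.
4. Divide normalized sir4∆ counts by normalized SIR+ counts. State the time, because the ratio depends on it.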